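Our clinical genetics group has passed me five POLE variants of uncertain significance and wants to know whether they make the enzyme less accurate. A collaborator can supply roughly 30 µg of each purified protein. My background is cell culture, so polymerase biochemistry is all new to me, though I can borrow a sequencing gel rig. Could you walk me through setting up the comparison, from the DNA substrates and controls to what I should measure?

I'd measure proofreading directly, then use misincorporation as supporting evidence. Established cancer-associated POLE variants cluster in the exonuclease domain (roughly residues 268 to 471), so prioritise any there.

1. Request wild type, exonuclease-dead D275A/E277A and ideally a pathogenic control such as P286R, all prepared like your variants. Freeze single-use aliquots at −80 °C. Your 30 µg allows roughly 100 reactions as described below, but practise with wild type.
2. Order a PAGE-purified, 5′-Cy5 25-mer primer, a version with a mismatched 3′ base, and three 45-mer templates, with a single A, G or T respectively in the region to be copied. Don't rely on template C, which wild type can pass as readily as exonuclease-dead enzyme, hiding a defect. Avoid phosphorothioates, which inhibit proofreading. Anneal with 1.2-fold excess template by heating to 95 °C and cooling slowly.
3. Set up 20 µL reactions containing 20 nM DNA, 40 nM enzyme, 25 mM Tris pH 7.5, 50 mM potassium acetate, 1 mM DTT and 0.1 mg/mL BSA. Start at 37 °C by adding 8 mM magnesium with any dNTPs. Quench 3 µL samples in formamide/EDTA between 15 seconds and 10 minutes, including a no-enzyme control.
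4. Check synthesis with all four dNTPs at 100 µM, so that a poor prep isn't mistaken for defective proofreading.
5. Measure the rate of mismatched primer loss without dNTPs, lowering the temperature if it is too fast to follow.
6. Using matched primer, omit the dNTP that pairs with the single base and measure full-length / (full-length + stalled) over 1 to 4 minutes. Here, use 400 nM DNA and about 1 nM enzyme, matched for activity, to limit rebinding. Start with the other dNTPs at 200 µM, since low concentrations can hide the difference. The best base and dNTP level may vary between setups, so test variants only once wild type and exonuclease-dead clearly differ.
7. Heat samples to 95 °C, resolve on 15% polyacrylamide with 7 M urea, and image on a fluorescence scanner. Repeat on three days.

Slower excision and increased read-through with normal synthesis support reduced accuracy, ideally confirmed with a second prep. A normal result doesn't establish that a variant is benign, because gels miss some mutators. For borderline or polymerase-domain variants, use a lacZ gap-filling or yeast mutation-rate assay. Agree on controls with the geneticists beforehand, since clinical classification also calls for known benign variants.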